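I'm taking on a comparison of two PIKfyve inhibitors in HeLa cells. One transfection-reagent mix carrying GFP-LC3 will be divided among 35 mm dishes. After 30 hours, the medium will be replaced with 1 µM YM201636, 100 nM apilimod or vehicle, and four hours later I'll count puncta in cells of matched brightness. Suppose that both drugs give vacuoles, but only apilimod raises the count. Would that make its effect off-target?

Most people would ask about aggregates from overexpressed GFP-LC3, but matching brightness puts that on an equal footing across groups.

What bothers me is that I'd be arguing from a negative result, with a compound added straight after a different chemical procedure. Identical residue in every dish needn't be a fair test, since it may take one compound out of solution and leave another alone.

YM201636 can precipitate readily when transfection reagents are present. The evidence is a bench observation without a mechanism, and it tells me nothing either way about apilimod. Nor can I assume that 30 hours removes the risk. I might be comparing partial inhibition with strong inhibition, and so write off a real consequence of losing PIKfyve activity as an apilimod side effect. Vacuoles can't rescue the argument: I could lose nine-tenths of the YM201636 and still see mild ones.

Before dosing, then, I'll wash all three groups at least three times, rocking gently with 2 mL of warm, drug-free complete medium and never letting the cells dry. The drugs will be diluted in medium straight from the bottle. Just after addition and again before counting, I'll compare treated and vehicle dishes for crystals. I'll also split one batch of YM201636 medium between identically washed mock-transfected and untransfected cells. If crystals show up or the mock cells vacuolate less, I'll repeat with additional washes before changing the dose or calling anything off-target.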